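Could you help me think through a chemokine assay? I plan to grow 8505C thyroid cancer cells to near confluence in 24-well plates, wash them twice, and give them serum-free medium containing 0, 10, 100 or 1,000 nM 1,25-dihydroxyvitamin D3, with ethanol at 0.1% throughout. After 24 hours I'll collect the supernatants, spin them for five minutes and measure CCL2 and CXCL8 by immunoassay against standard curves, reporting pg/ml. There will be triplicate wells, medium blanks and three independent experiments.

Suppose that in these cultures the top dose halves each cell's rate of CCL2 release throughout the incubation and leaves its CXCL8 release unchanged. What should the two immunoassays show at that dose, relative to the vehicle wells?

Your readout depends on release per cell, the number of cells, and how much chemokine reaches the assay, so I checked what else could alter those last two.

Calcitriol can slow proliferation and sometimes promote death, which would lower both chemokines. To mimic a halving, though, it would have to halve the viable cell number averaged over the incubation. Your cultures start nearly confluent and spend only 24 hours without serum, so there is little growth to inhibit, and rapid, extensive killing at 1 µM is unlikely. Even a 10% deficit developing steadily by the end would lower accumulated chemokine by only about 5%. The ethanol is low and matched, while the washes and spin treat both groups alike.

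Serum-free medium also leaves plastic available to adsorb things. Some calcitriol may be lost, but your supposition already specifies its effect on the cells. Chemokines can stick too, and a fixed loss from a very small amount could exaggerate the CCL2 reduction. However, secreted proteins compete for those surfaces, and roughly proportional losses cancel in the ratio. There is also no good reason for this small secosteroid to disturb antibody recognition of either chemokine.

At 1,000 nM, you should see CCL2 at about 50% of the vehicle concentration and CXCL8 at about 100%, after blank correction and with samples diluted into the standard curves' range. Because the washes remove previously released chemokine, halving the rate throughout halves what accumulates.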